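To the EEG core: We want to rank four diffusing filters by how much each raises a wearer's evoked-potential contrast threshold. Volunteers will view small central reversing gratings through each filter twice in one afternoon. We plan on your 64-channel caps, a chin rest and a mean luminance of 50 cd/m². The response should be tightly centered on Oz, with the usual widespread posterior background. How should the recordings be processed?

Thanks for the outline. Your ranking rests on detecting a localized signal as it fades into fluctuations that cover a whole region. In that kind of measurement, the baseline that preserves the most signal may detect it poorly, because it preserves the fluctuations too. A baseline taken close by sacrifices some signal but can remove a larger fraction of the noise.

In EEG, that baseline is the reference. With the whole-head average, posterior background would remain and help decide where each sweep loses significance. Two similar filters could then look identical or change places by chance.

We recommend referencing to the mean of Oz, O1, O2, POz and Iz. This approximates a Laplacian and, for a compact response, can yield larger z-scores and steadier contrast thresholds from fewer microvolts. Repair bad channels first, since each weighs heavily in so small a reference, and verify the peak on an average-referenced map.

For each wearer and filter, use the one electrode with the best mean z across the higher-contrast half of the sweep. Don't pool the five waveforms, which now sum to zero. We will also run the whole-head version, so you can see how much the local reference changes agreement between your duplicate runs.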